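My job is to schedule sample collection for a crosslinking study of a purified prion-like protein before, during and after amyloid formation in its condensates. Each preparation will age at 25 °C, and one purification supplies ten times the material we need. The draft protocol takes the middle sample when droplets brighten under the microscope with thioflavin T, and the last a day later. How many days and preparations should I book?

Running short of protein would be the usual worry, but a tenfold surplus disposes of it.

What bothers me is that the whole calendar hangs on a visual cue for a molecular event. If the indicator is lit beforehand, the event may pass with no noticeable cue, and everything triggered by it slips.

My trigger is extra light from droplets that stain even when new. Such droplets can remain spherical and apparently unchanged in brightness while amyloid accumulates in the sample. Nobody knows why, or how many proteins do this. If ours does, I might wait indefinitely, or label a tube "before" when it already holds fibrils, and conclude that conversion hardly alters the crosslinks.

I can't fix the days until I have a pilot curve. I'll run three independent preparations in a sealed plate at 25 °C with 15 µM dye, reading total fluorescence every 15 minutes from mixing, with identical agitation. After subtracting the dye blank, I'll scale each curve from zero at the fresh signal to one at the plateau, extending any run that is still climbing. Then I'll book three preparations under those same conditions, for as long as the slowest pilot needs. Collection will be just after mixing, at the half-time and on the plateau, with negative-stain electron microscopy of the first and last samples to confirm that unbranched fibrils have appeared.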